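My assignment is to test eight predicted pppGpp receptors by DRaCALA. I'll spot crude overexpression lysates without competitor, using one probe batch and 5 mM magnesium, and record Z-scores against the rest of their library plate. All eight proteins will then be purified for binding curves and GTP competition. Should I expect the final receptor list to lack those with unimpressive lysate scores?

Variation between probe preparations would be most people's concern, but I am using only one.

The sequence resembles a risky one, with a crude score preceding the decisive test. When such a score acts as a veto, atypical positives disappear. Demanding that membrane-complex partners pull each other down in both directions loses real subunits that way, possibly because some tags are buried. Library screens can similarly lose selective pppGpp binders, probably beneath signal from GTP-binding proteins, unless every well is also screened with unlabeled GTP.

But that loss requires a low score to end a candidate's testing, and here all eight go forward.

I therefore expect no omissions caused by lysate scores, though a dull spot might precede a convincing curve. I'll spot without competitor as planned, titrate each purified protein, add GTP at that stage, and base the list on those measurements.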